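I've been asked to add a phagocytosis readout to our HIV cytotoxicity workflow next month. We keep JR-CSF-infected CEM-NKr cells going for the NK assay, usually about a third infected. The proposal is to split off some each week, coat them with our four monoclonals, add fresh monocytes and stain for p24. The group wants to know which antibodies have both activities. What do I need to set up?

I need a second target first. Even well-infected CEM-NKr cells can give monocytes no measurable uptake, so sharing the culture could have me labeling good antibodies as cytotoxic only. Infected primary CD4+ T cells give a clear signal. Since not every lab sees this split, I'll run the two together.

I'll activate CD4+ cells with phytohemagglutinin for 48 hours and use them three to four days after infection, at 10–40% p24-positive. For each target, 30,000 cells get a known active IgA at 0.5 µg/mL, irrelevant IgA or nothing for 30 minutes at 37°C. Then 90,000 labeled monocytes from one donor go in for three hours. I'll stain surface CD3 for attached cells, then intracellular p24, gate on the no-antibody well and subtract the irrelevant control.

On primary targets I'd expect roughly 10–20% positive monocytes against under 5% background. If the line also beats background, we can share cultures. If only primary cells do, or I can't fit in the comparison, phagocytosis gets primary cells. The NK assay stays on CEM-NKr either way.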